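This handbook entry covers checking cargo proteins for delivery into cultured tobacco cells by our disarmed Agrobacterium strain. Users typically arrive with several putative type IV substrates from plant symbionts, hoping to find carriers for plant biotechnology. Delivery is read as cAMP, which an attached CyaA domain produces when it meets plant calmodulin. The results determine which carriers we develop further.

Most people first attach CyaA to the N-terminus, sparing the expected C-terminal signal. That can eliminate a usable carrier, because some substrates transfer efficiently only in the reverse arrangement.

1. Construct both orientations for every cargo, since shared domains do not predict the better end.
2. Match promoter and backbone to keep the comparison fair. Place the only stop codon at the fusion's end so both parts are translated.
3. Confirm expression to exclude missing protein. Abundance does not establish deliverability.
4. Use secretion-competent and secretion-deficient strains, including a validated substrate, to establish the route.
5. Measure untreated cells and reporter-only controls, because background varies between setups.
6. Accept either orientation that reproducibly exceeds background and declines clearly without secretion. Averaging would dilute it.
7. Log a lone negative as "inconclusive", because its partner may work. Log two expressed negatives with valid controls as "translocation not detected", giving orientations and times.

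This precaution rests on limited evidence that may not extend to our strain, so file paired results to show whether it matters here.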